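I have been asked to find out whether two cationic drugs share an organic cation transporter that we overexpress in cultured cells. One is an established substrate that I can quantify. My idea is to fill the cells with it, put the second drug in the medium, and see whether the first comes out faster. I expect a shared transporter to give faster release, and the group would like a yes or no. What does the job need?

It needs room for release to slow down, because a second substrate can do that too. In HEK293 cells overexpressing OCT1, 10 µM sumatriptan, well below its uptake Km, roughly doubles retention of 1 µM dobutamine over 2 to 10 minutes. It probably inhibits export through the transporter. My pair may behave differently, so I have to measure its efflux in a way that shows either direction.

I will preload with 1 µM probe for 60 minutes, wash twice with 37 °C buffer, and add buffer with or without 10 µM partner. I will measure remaining probe at 2, 5 and 10 minutes, adding time-zero and sub-minute samples to confirm equal loading and catch early loss. Dividing treated by buffer values gives a ratio above one for retention and below one for faster release.

To attribute a change to the transporter, I will load expressing and empty-vector cells to similar levels and measure probe in cells and buffer at 0 and 2 minutes, with and without partner. Slowing only in expressing cells means the effect needs the transporter, if only to let the partner in. Slowing in both points to another route. Faster, transporter-dependent release is ordinary trans-stimulation.

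An uptake inhibition test cannot replace this, since sumatriptan leaves dobutamine uptake intact and raises it at higher doses. For my own uptake tests, I will start with 2 µM probe and 20 µM partner, then swap roles because interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. I will keep negative values, which mean enhanced accumulation, and confirm enhancement across 0.3 to 50 µM of both compounds.

If release does not speed up, I will tell the group that the question is unresolved and test the second drug's own uptake before answering no.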